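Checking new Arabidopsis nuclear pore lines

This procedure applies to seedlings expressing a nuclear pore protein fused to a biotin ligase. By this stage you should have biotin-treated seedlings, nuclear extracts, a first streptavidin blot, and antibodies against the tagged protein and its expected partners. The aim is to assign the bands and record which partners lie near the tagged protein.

1. Check whether any nearby ligase has labeled each protein well, including the bait. Distance alone can mispredict bands, because signal ≈ local quantity × proximity × capacity to accept biotin.
2. Include ligase-only seedlings, since plants have naturally biotinylated proteins and free ligase adds background.
3. Align streptavidin and antibody strips cut from one wide blot. An antibody band alone identifies a protein that is present without detectable labeling.
4. Retain a faint fusion if it reaches the nuclear rim and labels other proteins specifically. A poor acceptor can carry a fully active enzyme.
5. Make a line with the ligase on any missing partner. This step matters most, because the test then no longer depends on that partner accepting biotin.
6. Compare both lines. Strong, specific labeling either way supports proximity. A partner that labels the first bait well, but barely labels its own tagged and native forms, is probably a poor acceptor. Good self-labeling suggests examining abundance or tag placement. Two negatives are inconclusive.

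Evidence from other organisms is limited and may not transfer to plants, so rely on the swap.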